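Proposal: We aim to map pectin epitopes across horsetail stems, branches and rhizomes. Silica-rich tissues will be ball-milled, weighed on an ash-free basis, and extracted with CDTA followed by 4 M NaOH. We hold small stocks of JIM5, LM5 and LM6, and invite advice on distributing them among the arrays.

Review: Silica might seem likely to distort the loading, but ash-free weights take care of that. The harder matter is choosing where to look before knowing where the target goes. Solvents sort polymers by ease of release, which varies among lineages, so a borrowed allocation can skip the richest fraction. Following the flowering-plant custom of seeking pectin only in CDTA would probably make these organs look short of galactan and arabinan.

In spikemosses, even homogalacturonan emerges mainly in NaOH, and JIM5 still detects it there although alkali strips esters. Horsetail evidence is thinner, but points to LM5 and LM6 peaking in NaOH, with a smaller JIM5 signal in some tissues. Pilot all three on both extracts of each organ, adding LM19 for unesterified homogalacturonan. Using unsaturated spots that represent equal starting wall mass, divide each NaOH signal by the sum of the two signals. Drop a combination only where its contribution is consistently negligible.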